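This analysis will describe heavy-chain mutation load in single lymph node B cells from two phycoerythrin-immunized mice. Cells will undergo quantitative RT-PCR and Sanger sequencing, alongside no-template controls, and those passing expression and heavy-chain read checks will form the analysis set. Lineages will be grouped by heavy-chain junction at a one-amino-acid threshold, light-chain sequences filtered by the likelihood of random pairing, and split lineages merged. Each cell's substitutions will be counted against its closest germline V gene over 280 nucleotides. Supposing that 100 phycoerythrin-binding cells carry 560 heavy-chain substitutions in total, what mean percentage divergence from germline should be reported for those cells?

The direct reading is 560 substitutions across 100 cells, or 5.6 per cell. Dividing by 280 nucleotides gives 2.0% divergence from germline. Because every cell is scored over the same length, pooling all 28,000 positions and averaging the individual percentages give the same value.

The step that might seem able to undo this is lineage assignment, since the junction threshold, light-chain filter and merging of split lineages all involve choices that could misgroup cells. Those choices would matter if we counted each mutation once per lineage, measured distance from an inferred ancestor or gave each lineage equal weight. Here, each cell is compared directly with its closest germline V gene, and membership of the analysis set depends on the expression and heavy-chain read checks. Moving a cell between lineages, or discarding its light-chain sequence, changes neither its substitution count nor the denominator. Mutations shared by relatives are properly counted in every cell that carries them, because the quantity being described is load per cell.

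The counts themselves should also be sound. Sanger sequencing reads the consensus of the amplified product, so scattered polymerase errors contribute very little beside 5.6 substitutions per cell.

The direct calculation holds, and we will report a mean heavy-chain V-gene divergence of 2.0% from germline for the 100 phycoerythrin-binding cells.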